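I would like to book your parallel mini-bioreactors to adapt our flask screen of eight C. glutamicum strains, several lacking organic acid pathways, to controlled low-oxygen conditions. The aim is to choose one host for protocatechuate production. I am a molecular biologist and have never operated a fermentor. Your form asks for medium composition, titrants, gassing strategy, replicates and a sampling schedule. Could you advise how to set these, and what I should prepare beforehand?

I suggest a pilot with your reference strain at three stirrer speeds, followed by all eight strains in biological triplicate, randomised across runs with the reference in each.

For medium, enter CGXII with 40 g/L glucose, without MOPS, at 30 °C and pH 7. Keep its 5 g/L urea, filter-sterilised, since ldh deletions can grow poorly without it at low oxygen. The benefit is uncertain in your setup, so pilot one such strain with and without it. The usual 30 mg/L protocatechuate in CGXII is your product, so measure the starting concentration and subtract it. Request 2 M KOH and 1 M phosphoric acid as titrants, plus antifoam.

For gassing, inoculate to OD 1 and hold 30% DO until about OD 10, then switch to 0.25 vvm air and the fixed speed chosen in the pilot. This gives every strain the same oxygen supply even when DO reads zero. Avoid full anoxia, which mutants lacking acid pathways may tolerate poorly, and include an aerobic reference.

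Sample at inoculation, at the switch, then 4, 8, 24 and 48 hours later, removing under 15% of the volume overall. Measure OD, glucose, protocatechuate and organic acids. Shortlist on product per biomass as well as titre, since a poor grower may win once the medium suits it, then rank on yield and productivity, ideally in fed-batch.

Beforehand, prepare verified glycerol stocks, confirm growth in defined medium, arrange HPLC analysis and book hands-on training for the pilot. List any antibiotics, inducers and supplements. Check that pcaHG is deleted, since otherwise the cells can consume your product, and freeze supernatants promptly in the dark because it oxidises.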